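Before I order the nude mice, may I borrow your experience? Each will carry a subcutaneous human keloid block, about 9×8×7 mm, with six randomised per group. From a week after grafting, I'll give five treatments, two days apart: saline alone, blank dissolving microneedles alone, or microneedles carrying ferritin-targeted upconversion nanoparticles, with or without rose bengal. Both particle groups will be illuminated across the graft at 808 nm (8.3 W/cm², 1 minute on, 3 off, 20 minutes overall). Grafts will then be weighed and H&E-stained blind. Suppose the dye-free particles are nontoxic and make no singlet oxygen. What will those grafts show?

I expect the dye-free grafts to show heat injury, and quite possibly to weigh less than the saline and blank-needle grafts, even with harmless particles. On H&E, look for coagulated collagen, dead or missing fibroblasts and inflammation, perhaps beneath burned skin. Early swelling could obscure the weight loss.

What gives me pause is the laser. Water absorbs much less at 808 nm than at 980 nm, so could the heating be negligible? At 8.3 W/cm², each minute delivers about 500 J/cm², or around 6 W over the face of your graft. The block weighs about half a gram and takes only about 2 J to warm by one degree. If it absorbs just 10% of that light, it gains roughly 35 J per pulse, enough for a rise of 15–20 °C before losses. That estimate is rough, but temperatures around 50 °C can injure tissue within minutes.

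The three-minute pauses will help it cool between pulses, but they do little to limit the rise within each one. A week-old graft also has little blood flow to remove heat, and you are giving five pulses per session over five sessions. The severity is uncertain, but I would not treat this exposure as inert.

Because only the particle groups are illuminated, that damage could be mistaken for a particle effect. Comparing rose bengal with dye-free particles would still show what the dye adds, although on top of heating, and severe burns could hide the difference. Comparing it with saline would overstate the photodynamic effect.

Before ordering the full cohort, measure surface and internal temperatures in warmed spare tissue, then confirm them in a small pilot. Lower the irradiance or shorten the pulses until grafts stay below about 41 °C, and add a group receiving blank needles plus the laser.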